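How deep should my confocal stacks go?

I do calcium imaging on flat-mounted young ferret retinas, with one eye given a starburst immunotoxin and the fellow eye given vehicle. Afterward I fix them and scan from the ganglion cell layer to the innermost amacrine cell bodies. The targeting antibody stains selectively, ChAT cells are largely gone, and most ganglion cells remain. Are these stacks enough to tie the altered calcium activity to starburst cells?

Your stacks stop short of where the worst unintended damage may be. An immunotoxin can remove horizontal cells as thoroughly as starburst cells, because selective binding after fixation does not guarantee selective killing in a living eye. Surviving ganglion cells offer no assurance, and neither would normal photoreceptors.

Cut vertical sections from both eyes at the imaging age and at matching eccentricities. Alongside ChAT and Brn3a, stain for calretinin, and use DAPI to measure thickness. Count the horizontal cells at the outer margin of the inner nuclear layer separately from other calretinin-positive cells.

For every class, work out 1 − (treated density / fellow-eye density) from cells per millimeter, treating each animal as one replicate. Compare the sizes of the losses, since a nonsignificant difference does not establish sparing. Recheck missing horizontal cells with calbindin in case calretinin expression simply dropped.

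How widely this happens across preparations is unknown, so your own sections must decide. Until you have them, or if they show substantial collateral loss, describe the calcium phenotype as an effect of treatment and leave the starburst role open.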